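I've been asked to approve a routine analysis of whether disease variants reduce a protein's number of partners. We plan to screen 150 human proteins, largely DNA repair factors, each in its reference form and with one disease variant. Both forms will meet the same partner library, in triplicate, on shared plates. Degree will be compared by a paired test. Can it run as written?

A topology score and a list dominated by one function make me pause. If two groups differ in a background trait that feeds the score, that difference can pass for the effect being sought. Disease genes set against random genes have this problem, since their functions come with characteristic connectivity. That comparison needs non-disease sets, adjusted by repeated swaps to carry the same mix of annotations.

But the distortion requires different functional mixes on the two sides, and I have the same 150 genes on both. Whatever connectivity comes with being a repair factor is already in each protein's own baseline. I'll approve the plan, take variant minus reference degree for each protein, and run the paired test.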